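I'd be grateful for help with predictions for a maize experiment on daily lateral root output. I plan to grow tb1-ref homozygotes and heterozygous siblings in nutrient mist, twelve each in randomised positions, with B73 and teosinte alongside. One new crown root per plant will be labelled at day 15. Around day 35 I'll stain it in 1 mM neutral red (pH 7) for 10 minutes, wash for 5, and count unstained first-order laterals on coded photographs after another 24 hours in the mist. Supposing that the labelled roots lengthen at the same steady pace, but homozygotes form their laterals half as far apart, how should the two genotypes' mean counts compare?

Neutral red marks the tissue present at staining, so unstained laterals a day later are those that emerged in the interval. During steady growth, the zone of emergence advances at the pace of the root tip, and daily output equals elongation rate divided by lateral spacing. A faster root would therefore score higher without branching more densely, but your labelled roots lengthen at the same pace, leaving spacing as the only difference.

The homozygotes should average about twice the count of their heterozygous siblings. For illustration, at 2 cm of growth per day, spacings of 1 mm and 2 mm would give about 20 and 10 new laterals per labelled root, respectively.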